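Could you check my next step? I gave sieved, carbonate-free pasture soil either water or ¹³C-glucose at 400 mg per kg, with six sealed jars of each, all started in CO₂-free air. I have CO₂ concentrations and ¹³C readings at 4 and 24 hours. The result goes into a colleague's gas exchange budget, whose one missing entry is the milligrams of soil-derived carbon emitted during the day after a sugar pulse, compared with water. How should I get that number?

Your gas data are enough. Extra measurements become necessary when soil-derived CO₂ is used as a stand-in for decomposition. Microbes can burn added sugar while dismantling organic matter for nitrogen, so a claim about breakdown also needs gross nitrogen mineralisation from ¹⁵N pool dilution. Your colleague's entry is the emitted carbon itself, and that amount holds whatever happened to the nitrogen.

First, convert each 24-hour reading to mg CO₂-C per kg dry soil, using the jar's gas volume, temperature, pressure and soil mass. Correct for the gas withdrawn at 4 hours.

Next, with A as atom% ¹³C, work out the following for each sugar jar:

Soil-derived CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Finally, subtract the mean of the water jars. Send your colleague both treatment means and their difference, with its confidence interval. The same calculation at 4 hours shows how early any difference arose. Label the entry as native carbon emitted as CO₂ over 24 hours.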